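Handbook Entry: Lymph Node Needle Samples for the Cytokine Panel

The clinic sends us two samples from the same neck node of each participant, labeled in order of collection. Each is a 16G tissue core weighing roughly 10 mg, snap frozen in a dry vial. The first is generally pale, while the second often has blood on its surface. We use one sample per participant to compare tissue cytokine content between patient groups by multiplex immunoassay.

The natural first choice is the pale, earlier sample, and it is the one we use. That choice needs rethinking when a fine needle is filled without suction and flushed for soluble proteins. There, microliters are diluted roughly a hundredfold, and modest evidence suggests that the second pass's first flush recovers more protein despite looking bloodier. Our samples are solid cores. Their proteins come with the tissue, and we control the extract's concentration, so standard preparation applies.

1. Select the first core, provided it is intact and consists of node tissue. It supplies enough material, and surface blood on the second would add unwanted protein.
2. Weigh it quickly in a chilled tube and record its appearance. Keeping it frozen limits degradation, and the weight determines the buffer volume.
3. Add cold, assay-compatible lysis buffer with protease inhibitors, at the ratio to tissue mass that the kit recommends. A fixed ratio makes extraction comparable between participants.
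4. Homogenize on ice, using identical settings for all cores, because uneven disruption creates artificial differences in yield.
5. Centrifuge at 10,000 g for ten minutes at 4°C and transfer the supernatant. This removes debris that could interfere with the assay.
6. Measure total protein and bring all lysates to the same concentration within the kit's range. Equal loading prevents core size from driving the result.
7. Store single-use aliquots at −80°C, since repeated thawing damages some cytokines. Keep the second core in case the first proves inadequate.
8. Run duplicates with standards and a lysis buffer blank, mixing patient groups across plates. This reveals background and keeps plate effects from resembling group differences.
9. Report each cytokine per milligram of total protein, and describe it as tissue content, because a lysate includes both intracellular and extracellular material.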